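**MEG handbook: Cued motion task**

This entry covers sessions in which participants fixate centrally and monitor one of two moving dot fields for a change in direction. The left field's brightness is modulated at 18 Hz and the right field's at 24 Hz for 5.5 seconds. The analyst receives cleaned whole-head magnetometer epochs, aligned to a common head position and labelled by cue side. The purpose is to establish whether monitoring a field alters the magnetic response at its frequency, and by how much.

1. **Keep sensors over both hemispheres.** This decision matters most. As in EEG, a response can peak contralaterally while attention changes it ipsilaterally. Choosing the strongest sensors, even from pooled conditions, assumes a fixed pattern that only grows or shrinks, and can miss the effect. The evidence for displacement is limited and comes from EEG, so check your own maps in step 8. Restrict the search only if independent, comparable recordings have located the attention effect itself.

2. **Discard 0.5 seconds at onset, then detrend and Fourier transform the rest.** Five seconds holds whole cycles of both tags, which limits leakage.

3. **Calculate both measures at every sensor.** For one condition's complex trial coefficients F, evoked power is |mean(F)|² and inter-trial coherence is |mean(F/|F|)|. They describe phase-locked strength and phase consistency, respectively.

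4. **Subtract unattended from attended within participants.** Keep fields and measures apart, since their effects may lie in different places.

5. **Build neighbours from the helmet layout.** Include midline connections so that a continuous effect is not split.

6. **Run a cluster-based permutation test.** Sum neighbouring paired t-values that share a sign and pass p < .05. Randomly invert participants' complete difference maps at least 1,000 times, retaining the largest absolute sum each time. Accept clusters whose magnitude exceeds the 95th percentile, tightening this criterion for multiple tags and measures. This controls false positives without guessing a location.

7. **Estimate the size.** Average within the cluster, convert power to amplitude, and compute (attended − unattended)/(attended + unattended). Define each participant's sensors from everyone else, because selecting on their own data exaggerates the index.

8. **Display both conditions and their difference.** Simple gain gives a difference shaped like the response, while displacement suggests an altered topography. Clusters establish neither precise extents nor sources. If the tags are ever moved into the alpha band, also inspect adjacent bins to distinguish a narrow driven effect from lateralized spontaneous alpha.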